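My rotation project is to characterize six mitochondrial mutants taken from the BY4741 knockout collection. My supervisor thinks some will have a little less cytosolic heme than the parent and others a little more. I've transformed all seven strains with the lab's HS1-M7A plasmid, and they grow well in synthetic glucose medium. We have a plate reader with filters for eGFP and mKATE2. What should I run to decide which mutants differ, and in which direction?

The plasmid you have suits this job. Sensor choice needs rethinking in yeast with functional Hap1, such as W303, where M7A often sits too close to empty to show a loss. Your strains come from BY4741, which has a transposon in HAP1. Their higher free heme should put M7A at about a quarter to a little over half full, so the standard assay can detect moderate shifts in both directions. There is no reason to switch to HS1, which is essentially full in this background.

First, start at least three separate cultures of each strain, plus an untransformed parent as a blank. Collect them all at a similar density in log phase.

Second, establish the two endpoints for every strain. Cells grown with enough succinylacetone to deplete heme supply the empty value. Permeabilized cells given saturating hemin supply the full value.

Third, wash the samples, resuspend them at equal density, and read both channels at fixed gains. Put the parent on every plate. Subtract the blank from each channel, then divide eGFP by mKATE2 to get R.

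Fourth, use each strain's own endpoints to calculate occupancy = (R − R_empty)/(R_full − R_empty). Confirm that the parent's distance from either endpoint is much larger than its variation between cultures.

Fifth, compare each mutant with the parent, allowing for six comparisons. Lower occupancy means less free cytosolic heme, and higher occupancy means more. Present these percentages with their uncertainty, because a concentration would add assumptions about binding affinity and oxidation state.

Finally, follow up the mutants that differ. Assay their total heme, which need not track the free pool. For any with markedly high occupancy, check catalase activity and consider peroxide, which can mobilize heme and is plausible in a mitochondrial mutant.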